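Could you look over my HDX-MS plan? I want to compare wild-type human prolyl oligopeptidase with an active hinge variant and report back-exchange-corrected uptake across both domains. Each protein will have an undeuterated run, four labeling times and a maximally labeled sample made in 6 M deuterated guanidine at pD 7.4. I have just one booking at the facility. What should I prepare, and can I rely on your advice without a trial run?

Your corrected values come from dividing each peptide's mass gain by its gain in the maximally labeled sample. In neutral 6 M guanidine, this enzyme loses certain proline- and alanine-containing peptides, leaving them without a divisor.

Make that sample twice per protein, with KYP-2047 and with matched solvent, and try adding the inhibitor before the guanidine. Incubate with reductant for 3 hours at 25 °C at your labeling deuterium fraction, then quench and analyze as usual.

You can rely on comparing both tubes with the undeuterated run to show what is missing. You can also rely on uncorrected uptake for comparing shared peptides under matched conditions. You cannot count on complete rescue, because the size of the loss, the necessary dose and the achievable recovery are all unsettled. Only your own peptide recovery will tell you.

Bring both tubes to the booking. Use the solvent tube for whatever survives there, especially the catalytic serine peptide, which a covalent inhibitor may hide. Fill gaps from the inhibited tube. For remaining gaps, review inhibition and handling, and report uptake uncorrected.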